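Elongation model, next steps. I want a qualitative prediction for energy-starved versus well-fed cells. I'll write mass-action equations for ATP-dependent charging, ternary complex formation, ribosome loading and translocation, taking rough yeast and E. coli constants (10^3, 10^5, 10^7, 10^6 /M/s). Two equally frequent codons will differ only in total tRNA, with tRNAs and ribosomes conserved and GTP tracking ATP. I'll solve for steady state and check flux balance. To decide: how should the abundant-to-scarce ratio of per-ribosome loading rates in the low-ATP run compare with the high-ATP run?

Picture a tRNA leaving the ribosome. It waits to be charged, waits to form a ternary complex, then waits for its codon. Because ribosomes must read both codons equally often, both species carry the same steady-state flux. With identical constants, equal amounts of each are therefore uncharged, awaiting complex formation or ribosome-bound. The abundant species' entire surplus sits in ternary complex, so your loading ratio is one plus that surplus divided by the scarce ternary complex concentration.

When ATP falls, each tRNA waits longer for charging. Flux falls too, but less than proportionally, because loading has no direct energy dependence. More of each species is held up, draining the scarce ternary pool proportionally more.

Could the borrowed constants reverse this? The argument holds for any positive values, so they only set the size. If GTP-dependent translocation were overwhelmingly limiting, flux would track ATP and the ratio would barely move. At roughly millimolar nucleotides, however, your constants give about one charging event per tRNA per second against a thousand translocations per loaded ribosome, so charging should matter. A real starving cell would also curb initiation within minutes, easing the drain, but that lies outside your fixed pool of elongating ribosomes.

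The abundant-to-scarce ratio should be higher at low ATP, with both loading rates falling and the scarce one falling proportionally further. Calculate each as the loading constant times its ternary complex concentration, meaning per ribosome waiting at that codon. The total fluxes should remain equal in your balance check.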